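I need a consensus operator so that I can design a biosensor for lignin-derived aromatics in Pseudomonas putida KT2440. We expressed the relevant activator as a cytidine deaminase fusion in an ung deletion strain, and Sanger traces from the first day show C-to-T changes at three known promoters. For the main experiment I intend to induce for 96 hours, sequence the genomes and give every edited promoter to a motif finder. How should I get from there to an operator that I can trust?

Your motif depends on how many true promoters reach the motif finder, and a 96-hour harvest may shorten that list. Bulk editing can be greatest at about 24 hours and decline thereafter, despite continued induction. The suspected cause is that heavily edited cells are outgrown, taking even their neutral edits with them. Faint sites would then slip below your calling threshold.

For scale, days two through four add about fourteen generations on the schedule below. Absent new edits, the odds are multiplied by 2^(−sg). A hypothetical growth deficit of s = 0.1 with g = 14 turns 20% into about 9%.

Here is what I would do.

1. Keep your construct if it has a highly active deaminase, joined by a short linker to the end farthest from the DNA-binding domain.
2. Start three separate cultures, induce at OD600 1.0 or so, and transfer one volume into four of fresh inducing medium every 12 hours.
3. Let the known promoters set the harvest. Store cells at 12, 24, 36, 48 and 72 hours, and measure each promoter's most edited position by Sanger sequencing, including a weak target. Submit the samples at the maximum. If you skip this, use 24 hours, although that figure may shift with strain and enzyme. A general decline later need not mean that the construct has failed.
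4. Obtain about 100-fold coverage and intersect the three variant lists. Exclude parent, empty-vector and deaminase-only variants, and flag sites seen with unrelated regulators.
5. Run the motif search on windows extending 100 bases each way from promoter edits. Do not weight them by editing frequency, which does not report affinity.
6. Check candidate operators by gel shift before building sensors, and allow for up to about half failing. A good motif match without edits may still be bound.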